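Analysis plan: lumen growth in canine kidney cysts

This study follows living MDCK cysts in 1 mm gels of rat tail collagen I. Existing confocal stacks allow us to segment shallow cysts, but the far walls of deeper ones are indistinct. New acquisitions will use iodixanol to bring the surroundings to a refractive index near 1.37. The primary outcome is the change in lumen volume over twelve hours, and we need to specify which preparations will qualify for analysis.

Only gels that set before meeting iodixanol will qualify. Premixing is excluded because as little as 3% can reversibly block collagen fibril assembly, whereas our target requires about 22% w/v, from n = 1.335 + 0.0016 × percent.

Collagen will be neutralized on ice at 1x salt, seeded without iodixanol, and warmed to 37°C for 30–60 minutes until it withstands tilting. Before imaging, gels will receive isotonic iodixanol medium, renewed two or three times with an estimated hour for each equilibration. We will tune the bath by refractometry and deep image sharpness and maintain it throughout acquisition.

Evidence for the inhibition is limited to bovine collagen, and effects on formed fibrils are unknown. We will therefore first compare untreated, soaked and premixed cell-free samples by tilting or rheometry. Turbidity will not be scored, since matching lowers it. Failure confined to the premix will be provisionally attributed to iodixanol.

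Volume analysis will proceed only if soaked gels remain intact for twelve hours and cysts retain normal viability and morphology.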